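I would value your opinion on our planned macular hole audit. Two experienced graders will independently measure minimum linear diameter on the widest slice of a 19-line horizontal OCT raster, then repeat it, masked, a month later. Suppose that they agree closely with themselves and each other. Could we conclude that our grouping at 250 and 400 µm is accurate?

All those readings will come from the same restricted view. Repetition reveals scatter, but when the view omits an object's longest dimension, every observer inherits the same shortfall.

Your graders can choose among parallel slices, but neither can turn one to follow an oval hole. They could agree perfectly on calling a large hole medium, so you would have shown only precision.

Minimum linear diameter means the narrowest gap in the widest meridian, and only about a quarter of readings put that meridian near horizontal. Rasters like yours average 45 to 50 µm too low. Report each raw value with its scan mode, and mark holes within about 40 µm below a cutoff as probably belonging above it. To test accuracy, add 24 centered radial sections in a set of eyes, measure in the widest meridian, and count how many change group.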